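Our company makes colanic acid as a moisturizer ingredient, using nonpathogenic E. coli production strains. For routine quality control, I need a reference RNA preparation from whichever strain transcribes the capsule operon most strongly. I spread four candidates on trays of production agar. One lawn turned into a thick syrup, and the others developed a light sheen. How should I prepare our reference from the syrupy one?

Visible slime can say more about how much colanic acid cells shed than about transcription. A lawn with a light sheen could hold its polymer anchored and express the operon far more strongly, so keep all four candidates.

Grow them in matching broth and spin 1 ml at 3,300 × g for 10 minutes. Lingering cloudiness warns that decanting would lose encapsulated cells, so include them when extracting. Select by *wza* RT-qPCR, scaled to 16S rRNA and then the parental strain. This behavior is documented in few strains, so let that measurement settle yours.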